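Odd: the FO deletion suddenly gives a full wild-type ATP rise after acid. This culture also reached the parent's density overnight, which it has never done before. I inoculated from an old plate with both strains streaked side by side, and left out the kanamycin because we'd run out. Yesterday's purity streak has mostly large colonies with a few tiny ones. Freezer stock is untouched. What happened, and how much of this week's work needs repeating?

Your culture was most likely taken over by the parent, picked up from the shared plate. Without kanamycin, even a few wild-type cells can outgrow the deletion overnight. That explains the density, the ATP rise and the streak, where the large colonies should be parent and the tiny ones mutant. A suppressor is much less likely, since it could improve growth but would hardly restore acid-driven ATP synthesis without FO.

To confirm, run colony PCR across the deletion on three or four colonies of each size, with the parent and a scrape of frozen mutant as controls. If the cassette is about the size of the deleted region, use a junction primer. Patch the same colonies onto kanamycin when you can borrow some. Large colonies should be sensitive and give the parental band. If they give neither band despite working controls, suspect an outside contaminant. If they carry only the deletion, revisit the suppressor idea.

Repeat every mutant measurement made with that culture or anything subcultured from it. You can't correct for the mixture, because its proportions shifted during growth. Standards and parent-only experiments stand, provided the parent streaks clean. Earlier mutant runs can stay if they came from separate cultures grown with kanamycin to their usual low density. For any other unselected cultures from that plate, check the recorded ODs and PCR leftover cells, then repeat those you can't verify.

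Today, streak both strains from the freezer onto separate plates, and discard the old one once the PCR is done. Give the mutant an extra day if needed, verify three typical small colonies, and grow them as independent replicates in medium with glucose, since they depend on substrate-level phosphorylation. You can start without kanamycin if you check each culture at harvest by purity streak and PCR. Run a fresh parent alongside, and freeze a pellet from every assay culture so that any future doubt costs only a PCR.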